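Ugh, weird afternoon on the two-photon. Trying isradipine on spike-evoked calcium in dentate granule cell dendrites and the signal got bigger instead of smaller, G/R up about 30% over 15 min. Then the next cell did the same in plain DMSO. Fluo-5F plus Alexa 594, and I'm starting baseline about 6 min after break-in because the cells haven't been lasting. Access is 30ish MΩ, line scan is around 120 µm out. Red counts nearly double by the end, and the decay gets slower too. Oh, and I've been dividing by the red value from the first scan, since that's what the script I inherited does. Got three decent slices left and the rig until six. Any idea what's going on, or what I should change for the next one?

The dendrite is almost certainly still filling with dye. Red doubles, added buffering slows the decay, and dividing by the first red value makes loading look like a bigger signal.

- Divide each scan's green change by its own red, after background subtraction. Today's cells will probably now show a decline from buffering, so they can't tell you about isradipine.
- Wait until red changes less than about 5% over five minutes, usually 20 to 30 minutes after break-in.
- Speed up filling by aiming for access below 20 MΩ and scanning 40 to 60 µm out.

Run DMSO first, then isradipine on the other two slices if that stays flat. If cells won't last, load for 10 minutes, withdraw gently, let the dye equilibrate and evoke spikes antidromically.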